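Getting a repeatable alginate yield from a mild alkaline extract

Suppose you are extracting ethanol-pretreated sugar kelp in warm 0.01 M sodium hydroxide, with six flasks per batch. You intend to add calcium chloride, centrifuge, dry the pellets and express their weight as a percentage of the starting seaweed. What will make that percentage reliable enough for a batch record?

Most people start by drying to constant weight and adding replicates. That improves precision but cannot identify the solid. In these pellets, mannuronic acid makes up roughly one part in twenty at most, less than the fucoidan marker fucose, so even a repeatable weight probably exaggerates the yield. Meanwhile, some alginate passes into the supernatant.

To check, precipitate in triplicate and wash half of every pellet. Record dry mass and ash. Measure fucose, mannuronic acid and guluronic acid in pellets and supernatants, hydrolysing a known alginate alongside to estimate recovery. Collect what remains dissolved with four volumes of ethanol, then dry, weigh and analyse that too.

If washing leaves an alginate-poor solid, or uronic acids persist in solution, the first remedy to attempt is a sugar-based yield. For each precipitate, calculate 100 × dry mass × recovery-corrected fraction of both uronic acids × 0.907 ÷ dry seaweed mass, and add the two percentages.

Enter the weight as "CaCl₂-precipitated solids" unless the washed pellet is almost entirely calcium alginate and little stays dissolved.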